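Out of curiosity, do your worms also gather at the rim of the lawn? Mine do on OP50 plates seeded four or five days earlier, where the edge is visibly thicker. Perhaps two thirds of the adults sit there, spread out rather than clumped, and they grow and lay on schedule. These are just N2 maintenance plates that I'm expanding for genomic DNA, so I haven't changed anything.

I don't keep worms myself, but that is completely normal for N2. OP50 grows thickest at the rim, and worms linger where food is plentiful and oxygen is a little lower. With adults spread out and laying on schedule, there is nothing to change.

For the genomic DNA, harvest just as the food is nearly gone, which gives you plenty of worms with little E. coli. Wash them three times in M9, including about 30 minutes of rocking to clear their guts, then freeze the pellet.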